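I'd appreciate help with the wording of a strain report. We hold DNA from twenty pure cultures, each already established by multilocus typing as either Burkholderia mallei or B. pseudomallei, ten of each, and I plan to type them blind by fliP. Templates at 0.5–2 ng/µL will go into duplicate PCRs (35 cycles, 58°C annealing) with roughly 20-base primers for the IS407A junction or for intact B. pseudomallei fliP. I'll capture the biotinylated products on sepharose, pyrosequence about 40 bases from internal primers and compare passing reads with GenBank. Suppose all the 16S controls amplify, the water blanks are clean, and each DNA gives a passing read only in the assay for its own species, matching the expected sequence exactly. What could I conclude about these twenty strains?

In B. mallei, IS407A interrupts fliP, creating a junction that B. pseudomallei lacks, while B. pseudomallei retains the intact gene. Each strain would therefore be identified by a positive sequence read, with the other assay negative. The 16S controls show that every template was amplifiable, and the clean blanks argue against reagent contamination.

Relatives such as B. cepacia carry similar fliP sequences, so one might wonder about cross-priming. To affect your result, though, their DNA would have to be in the tubes, and these are pure cultures already assigned to the two target species by multilocus typing. You would also have exact sequence matches supporting each amplification. Cross-reactivity is a question for unknown isolates or mixed specimens and does not alter these calls.

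You could conclude that fliP typing correctly distinguished all twenty strains, and word the report as follows:

“Blinded fliP PCR and pyrosequencing agreed with multilocus typing for all 20 strains. All ten B. mallei strains yielded the expected fliP–IS407A junction sequence, and all ten B. pseudomallei strains yielded the expected intact-fliP sequence, with exact matches over the approximately 40 bases read. No strain gave a passing read in the other species' assay. All 16S controls amplified and all water blanks were negative. These results confirm the existing species assignment of every strain.”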